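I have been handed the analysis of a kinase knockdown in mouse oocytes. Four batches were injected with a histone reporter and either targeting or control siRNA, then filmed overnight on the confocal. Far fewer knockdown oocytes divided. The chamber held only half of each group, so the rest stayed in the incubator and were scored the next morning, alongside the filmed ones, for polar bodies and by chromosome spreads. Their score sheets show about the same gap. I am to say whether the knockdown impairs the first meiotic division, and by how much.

First I need to decide whether I can take the movies at face value. A treatment can leave oocytes less able to tolerate laser light or a night in the chamber. They then stall while identically filmed controls carry on, and the treatment gets blamed for an arrest that would never have happened in the incubator. That is a concern whenever a defect has been seen only under imaging, particularly if the filmed controls are struggling too.

Here, though, half of each group was never filmed, and those oocytes show a gap of similar size. The spreads also mean that I am not relying on polar bodies alone, which can form without chromosome segregation. Filming cannot explain that result, so I need no further groups and can do the ordinary comparison.

1. I will code the movie files so that I cannot see the treatment, and set one cutoff time for all oocytes.

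2. I will record germinal vesicle breakdown, anaphase onset and polar body extrusion for each oocyte, listing any that degenerate.

3. For each batch, I will subtract the knockdown proportion reaching anaphase from the control proportion, and plot the four differences to see whether they agree.

4. I will report the mean difference with a 95% confidence interval. With four batches, that is the mean ± 3.18 × s/2, where s is the standard deviation of the differences.

5. I will put the incubator scores beside the movie scores in the figure, and use the movies to describe the stage at which the oocytes stop. Any anaphase timings will be labeled as applying only to those that divided.

If the batches agree and the interval excludes zero, I will write that the knockdown treatment reduces completion of meiosis I. I can start scoring today.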